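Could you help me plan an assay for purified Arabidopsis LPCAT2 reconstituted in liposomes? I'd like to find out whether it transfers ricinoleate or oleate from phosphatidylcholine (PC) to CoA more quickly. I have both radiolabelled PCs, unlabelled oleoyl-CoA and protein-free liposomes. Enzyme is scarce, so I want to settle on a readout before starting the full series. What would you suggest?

Your first thought may be to count acyl-CoA alone. In yeast microsomes, that hides LPCAT2's preference for ricinoleate, which emerges almost wholly as free acid despite an acyl-CoA trap. Purified enzyme may behave differently, so check first.

Assay an equimolar mixture of your PCs. Separate and count the free acids in the chloroform and the acyl-CoA fatty acids in the washed aqueous phase and protein, subtracting protein-free controls. Compare ricinoleate-to-oleate ratios for acyl-CoA alone and for acyl-CoA plus free acid. If they match, acyl-CoA suffices. If they clearly diverge, sum both phases throughout your series.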